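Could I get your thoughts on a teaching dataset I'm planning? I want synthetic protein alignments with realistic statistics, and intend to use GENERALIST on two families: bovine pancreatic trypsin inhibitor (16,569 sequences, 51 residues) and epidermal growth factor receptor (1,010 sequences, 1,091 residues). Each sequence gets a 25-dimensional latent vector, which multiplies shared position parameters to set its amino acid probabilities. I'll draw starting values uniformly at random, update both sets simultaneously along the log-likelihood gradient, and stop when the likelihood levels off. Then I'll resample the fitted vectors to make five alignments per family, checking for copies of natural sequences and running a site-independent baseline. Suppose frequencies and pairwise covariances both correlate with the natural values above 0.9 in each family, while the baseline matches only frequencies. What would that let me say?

Your natural sequences are first compressed into latent vectors and shared parameters, leaving behind whatever 25 dimensions cannot capture. Different random starts could lead to different optima, but that would matter only if you claimed unique parameters or success on every run. You measure accuracy on the alignments actually generated, so even a lucky fit delivers what you need.

Resampling then turns each chosen vector into a noisy reconstruction of its source sequence. Residues are drawn independently given that vector, so covariance comes from differences between vectors, including ancestry and subfamily structure. Memorisation could contribute, particularly for EGFR, where roughly 600,000 parameters describe 1.1 million residues. Near-copies could pass an exact-match check, so express your copy check as nearest-neighbour identity. They would limit claims of novelty, but the statistics would still be realistic.

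Finally, the correlations summarise frequencies and pairs, leaving higher-order patterns untested. The baseline's failure shows that your covariance agreement does not follow from conservation alone.

You could say that, for both families, GENERALIST generates alignments that closely track the natural frequencies and pairwise covariances, capturing dependence that a site-independent model misses. That supports your teaching use, though it does not establish folding, function or generalisation to unseen sequences.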